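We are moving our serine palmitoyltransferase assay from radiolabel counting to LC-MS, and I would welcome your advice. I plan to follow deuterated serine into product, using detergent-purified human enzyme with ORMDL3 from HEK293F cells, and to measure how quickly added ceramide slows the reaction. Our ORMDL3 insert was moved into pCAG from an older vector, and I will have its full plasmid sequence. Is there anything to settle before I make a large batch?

Settle what lies just before the ORMDL3 start codon. One 14-nucleotide cloning remnant gives mostly an apparently N-terminally shortened protein, even with a perfect coding sequence. The complex assembles, but once purified it is about twice as active and ignores ceramide. Changing the detector cannot recover that response.

If you find leftover bases, reclone through a restriction site that omits them all, and retain asparagine 2. Run small preparations of both versions beside a 16-residue truncation, on a gel that separates truncated from full-length protein. Assay them with and without saturating C6-ceramide, expecting normal inhibition to be a little over half.

Is recloning sure to work? For that particular remnant in your vector and cells, it is an established fix, whether the cause is internal initiation, as seems likely, or proteolysis. For different leftover bases it is not guaranteed, and the comparison will tell you whether it helps. If a lower band remains, identify its N-terminus by mass spectrometry. Make your large batch from a construct that gives full-length, ceramide-responsive protein.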